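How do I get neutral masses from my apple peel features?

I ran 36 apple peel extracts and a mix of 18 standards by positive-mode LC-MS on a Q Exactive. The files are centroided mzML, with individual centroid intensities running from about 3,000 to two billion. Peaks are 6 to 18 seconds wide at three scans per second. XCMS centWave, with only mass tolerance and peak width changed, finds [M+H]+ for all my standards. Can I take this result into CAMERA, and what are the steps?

Most people would keep that peak list and run the ordinary CAMERA sequence, and that is right for your files.

Finding every protonated standard can be misleading when reported intensities are small, as in centroided TripleTOF data. The centWave default, `prefilter = c(3, 100)`, requires three scans at an intensity of at least 100. Weak adducts can fail that test, leaving CAMERA without the two related ions it needs. Your smallest centroid is about 3,000, however, and your peaks span many scans, so they all clear it. Leave the prefilter alone and proceed as follows.

1. Convert your result to an `xcmsSet` if necessary, and create the annotation object with `an <- xsAnnotate(xset)`.
2. Collect co-eluting features with `an <- groupFWHM(an)`.
3. Mark isotope peaks with `an <- findIsotopes(an)`.
4. Refine the groups by peak shape with `anC <- groupCorr(an)`.
5. Run `findAdducts` with `polarity = "positive"` on both objects, and export each result with `getPeaklist`. If refinement separates known pairs from your standards, lower `cor_eic_th` in `groupCorr`.
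6. Count the standards that receive the correct neutral mass. For each miss, check whether its companion ion was undetected, placed in another group, or absent from the adduct rules.
7. Retain unannotated features as tentative [M+H]+ candidates, since some compounds give only one ion.

Before reporting a mass, overlay the extracted ion chromatograms that support it, because a neighboring compound can resemble an adduct or a water loss. Look into unusually large mass errors as well. For instance, an apparent [M+K]+ that is about 9 mDa too light may be [M+Ca-H]+. You can then take the checked masses to your database search.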